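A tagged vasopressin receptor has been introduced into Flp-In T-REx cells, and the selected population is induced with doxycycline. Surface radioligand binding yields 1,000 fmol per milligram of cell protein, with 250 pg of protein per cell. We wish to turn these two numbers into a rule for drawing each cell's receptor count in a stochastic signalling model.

Begin with what the counter adds up. N cells averaging M receptors contain NM/(6.02 × 10⁸) fmol of sites. At P picograms each, they contain NP × 10⁻⁹ mg of protein. Dividing cancels N and gives

M = 0.602 × Bmax × P,

or about 150,000 here. Every distribution with this mean gives the same Bmax.

Could the cells' history justify a narrow one? Recombination fixes where the gene sits, and selection requires resistance. Neither fixes how much receptor reaches the surface. Depending on the receptor, such pools may be uniform or run from undetectable to very high, so our rule must allow both.

Let a fraction f have no receptors, and let the rest have mean m and coefficient of variation c. Then M = (1 − f)m, so

m = M/(1 − f).

The population's mean square is (1 − f)m²(1 + c²). Dividing by M² and subtracting one gives

overall CV² = (c² + f)/(1 − f).

Thus f = 0.5 and c = 0.35 would put expressers near 300,000 and the overall CV near 110%, with binding unchanged.

For lognormal expressers, m = exp(μ + σ²/2) and c² = exp(σ²) − 1. Inverting gives σ² = ln(1 + c²) and μ = ln(m) − σ²/2. Draw zero with probability f, and otherwise draw from this lognormal.

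Only single-cell data can supply f and c, for which no typical values are established. Stain chilled live cells through an extracellular tag and gate against parental cells. Fit the mixture, or resample background-subtracted intensities rescaled to M. Check the resulting mean, negative fraction and upper tail, ideally co-staining a signalling readout to see whether negatives respond.

Lacking such data, fix M and explore f = 0, 0.25 and 0.5 with c from 0.35 to 1.5, also allowing negatives a few receptors. If the conclusion moves, staining is required.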